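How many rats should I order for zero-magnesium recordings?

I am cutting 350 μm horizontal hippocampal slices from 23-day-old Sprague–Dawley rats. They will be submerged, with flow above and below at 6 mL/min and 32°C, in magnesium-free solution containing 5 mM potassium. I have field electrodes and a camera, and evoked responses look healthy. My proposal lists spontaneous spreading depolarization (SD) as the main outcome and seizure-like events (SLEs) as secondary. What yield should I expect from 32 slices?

Make SLEs your main outcome, and plan for little or no SD. About three quarters of submerged rat slices give SLEs in this solution, so expect around 24 of your 32, with a plausible range of 16 to 29.

Young, excitable tissue sounds ideal for SD, but species and chamber matter much more. Submerged mouse slices give SD about 80% of the time with two-sided flow and about 20% with flow above only. Neither youth nor two-sided flow makes rat slices behave that way.

If SD is essential, change the preparation before ordering. Use mice on your present rig, particularly if you need patching or imaging. If you must use rats, move to a true interface chamber, or trigger SD with focal potassium and accept that you are studying evoked events.

Whichever you choose, put the electrode in CA3, where SD usually starts, and record for a full hour. In mice, CA1 misses about half of the waves, and first events take roughly 35 minutes.

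Classify events by DC shift and optical spread, since both types begin with similar bursts. Using mouse values as a guide, an SLE is a burst train above 1 Hz lasting about 40 seconds, with a shift near −0.7 mV and an almost simultaneous 2–4% rise in light transmission across subfields. SD gives about −3 mV and a 13–18% rise that travels at 3–4 mm/min. Set cutoffs from your own distributions, and score both events in every slice.

If you see no SD, run mouse slices as a positive control and report a 95% upper bound of about 3/n. For 32 slices that is roughly 9%, or higher if slices cluster by animal.

The rates come from a single laboratory, and strain, recording site and SLE definition may shift them, so revisit your budget after the first few rats.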